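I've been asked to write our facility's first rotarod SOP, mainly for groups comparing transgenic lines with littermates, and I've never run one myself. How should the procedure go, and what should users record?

Base the SOP on an accelerating test, 4 to 40 rpm over 300 seconds, with latency to fall as the main outcome. For mice, use a rod about 3 cm across.

1. Use age-matched littermates, ideally new to the rod, with the tester blind to genotype. Set numbers by power calculation, typically 10 to 15 per group.
2. Handle mice for three days beforehand, and allow 30 minutes in the room before testing at a consistent time.
3. Familiarise them with 60 seconds at 4 rpm.
4. Balance genotypes across lanes, place mice facing against the rotation, and start accelerating once all are walking.
5. End the trial at a fall, one full passive rotation while clinging, or 300 seconds. Repeat once for falls within five seconds.
6. Run three trials daily, 15 minutes apart, for three days.
7. Clean and dry between runs, cushion the landing, and withdraw injured or distressed animals.

Users should record ID, line, background, sex, age, weight, cage, date, time, operator, settings and lane, plus each trial's latency, final speed and reason for ending. They should also log and report previous motor tests (protocol, trial count and age), since practice may let mutants catch up even when both genotypes get the same amount. Check a null result in experienced mice with naive littermates or an unfamiliar task, such as a rapidly reversing rod.

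Inspect results by trial and sex, then analyse daily means with repeated measures, treating the mouse as the unit and considering weight, since heavier mice fall sooner. Allow a slow fixed-speed option for severely impaired lines. Before issuing the SOP, pilot it with a few wild types and get your vet's review.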